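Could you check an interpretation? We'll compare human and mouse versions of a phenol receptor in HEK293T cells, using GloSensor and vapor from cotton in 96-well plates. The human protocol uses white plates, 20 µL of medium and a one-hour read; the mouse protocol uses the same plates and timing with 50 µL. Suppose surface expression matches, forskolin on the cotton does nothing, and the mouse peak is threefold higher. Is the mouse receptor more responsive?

Most people would ask whether odorant solution is dripping onto the cells, but a silent control with nonvolatile forskolin answers that.

What concerns me is that the things being compared sit under different depths of liquid. It is natural to regard depth as a mere obstacle, and to suppose that the shallower group has the advantage. Yet cells depend on the fluid that covers them, so removing an obstacle can also remove some of their capacity to signal.

You might thus argue that the mouse receptor wins despite a longer diffusion path, making the result all the more convincing. In fact, the human receptor has the handicap. In this setup, 20 µL delivers about a third of the peak that 50 µL does, so two identical receptors could show your threefold gap. Drying, osmotic stress or reduced substrate is the probable reason, although their contributions are unresolved.

Because a thinner layer lowers the response, you can't infer a species difference until the volumes agree. Put both receptors on one plate, load for two hours at 37 °C with 4% GloSensor reagent in CO2-independent medium, and equilibrate for 20 minutes in the reader. Subtract each receptor's unstimulated trace before taking peaks, and repeat on at least three independent occasions, with a carefully measured 50 µL in every well.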